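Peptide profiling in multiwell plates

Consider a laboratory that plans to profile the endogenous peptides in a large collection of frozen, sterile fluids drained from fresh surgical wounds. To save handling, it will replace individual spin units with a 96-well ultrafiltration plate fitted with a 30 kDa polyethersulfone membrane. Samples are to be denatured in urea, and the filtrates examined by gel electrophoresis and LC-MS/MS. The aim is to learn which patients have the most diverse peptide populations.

The most important choice is the solution in which the fluid sits before filtration. On 30 kDa regenerated cellulose, acute wound fluid treated only with 6 M urea gives fewer bands and identifications than it does with 0.05% RapiGest or 0.1% trifluoroacetic acid (TFA) included. A peptide-rich sample can therefore appear poor. The advantage has not been established for polyethersulfone, so the following procedure is a starting point with a check built in.

1. Combine 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, including RapiGest at a final 0.05%. This gives 6 M urea. Choose wells that hold 400 µL, because cutting the fluid to 25 or 50 µL costs identifications.
2. On the first plate, include aliquots of a few fluids in urea alone to see whether the additive helps on this membrane.
3. Leave the mixtures at room temperature for 30 minutes.
4. Rinse the membranes, load the samples and centrifuge within the plate's rated limit until most of the liquid has passed. The usual 14,000 g for 30 minutes applies to individual spin units.
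5. Wash each well with 100 µL of its extraction buffer, and pool the wash with the first filtrate.
6. Run equal volumes on a 10–20% Tricine gel and stain with silver.
7. Acidify a separate portion, desalt it on StageTips and perform LC-MS/MS without digestion.

Prepare replicates, since duplicates with matching lanes may have only about three-fifths of their identified peptides in common. If RapiGest is unavailable, 0.1% TFA can replace it, although on cellulose it gives a similar protein count with roughly a sixth fewer peptides.

Rank patients only on samples extracted in the same way, and repeat any sparse urea-only preparation with RapiGest before classing that patient's fluid as poor in peptides.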